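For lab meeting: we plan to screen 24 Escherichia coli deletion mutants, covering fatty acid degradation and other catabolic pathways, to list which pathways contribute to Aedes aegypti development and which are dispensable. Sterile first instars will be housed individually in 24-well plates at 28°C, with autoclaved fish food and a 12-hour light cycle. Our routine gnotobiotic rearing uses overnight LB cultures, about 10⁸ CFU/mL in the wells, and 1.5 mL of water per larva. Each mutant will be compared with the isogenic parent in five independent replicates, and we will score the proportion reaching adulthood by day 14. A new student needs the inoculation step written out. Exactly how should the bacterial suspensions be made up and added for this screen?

The obvious method is to dilute each overnight culture straight into the wells, but that also adds medium. Assuming a culture at 2 × 10⁹ CFU/mL, reaching 10⁸ means a dilution of 1 in 20, so each well would be 5% spent LB. Its residual peptides, vitamins and secreted metabolites could feed larvae or bacteria and make a useful pathway look dispensable. The isogenic parent cannot expose such masking, and mutants that grow poorly would bring more medium with them. Washing removes both problems.

Washing could itself stress the cells, but E. coli tolerates brief handling in saline and water. Residual salt is negligible after a final water rinse, and fish food is common to all wells and defines the diet being tested.

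The dose is harder to dismiss. Each larva receives 1.5 mL × 10⁸/mL = 1.5 × 10⁸ cells already built from LB nutrients. That biomass might support development even if a mutant grows poorly on fish food, which argues for also testing a dose that requires multiplication.

The student should grow each strain overnight in antibiotic-free LB, using a separate colony for each replicate. Cells should be pelleted at 5,000 × g for five minutes, washed twice in sterile saline and once in sterile rearing water, and resuspended in that water. Each suspension should be adjusted to 10⁸ CFU/mL using an optical density calibration checked by plating, then dispensed promptly as the entire 1.5 mL, with one larva and a fixed food ration.

Two precautions are warranted: a parallel set, including the parent, at 10⁵ CFU/mL, and uninoculated wells to confirm that larvae stall without bacteria. The parent should very probably support normal development. Whether masking would actually occur is uncertain, so a pathway should be listed as dispensable on this diet only if its mutant matches the parent at both doses.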